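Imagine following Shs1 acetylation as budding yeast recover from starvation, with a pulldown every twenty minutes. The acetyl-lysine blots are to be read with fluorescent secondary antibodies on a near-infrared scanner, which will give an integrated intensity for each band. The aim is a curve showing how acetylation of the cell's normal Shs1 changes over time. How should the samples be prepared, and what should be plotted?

Within the scanner's linear range, a band's background-subtracted intensity is S = k × N × a. Here N is the amount of Shs1 loaded, a is its detectable acetylation per molecule, and k reflects transfer, antibody binding and detection. A parallel silver stain in its usable range gives P = c × N, where c is the staining response. Thus S/P is proportional to a.

This division corrects for yield, but a still belongs to the particular molecules recovered. Shs1 bearing C-terminal GFP or triple-HA gives a much weaker acetyl-lysine signal than untagged Shs1, probably because the tag disturbs its tail. A more sensitive scanner raises k and cannot turn that sample into native protein. Dividing by time zero would cancel the loss only if it were the same fraction throughout, which nothing guarantees.

The tag therefore belongs on another subunit. Capture Cdc11-GFP at every time point, locate untagged Shs1 against a deletion control, and measure S and P on shared gels. Plot (S/P) at each time divided by (S/P) at time zero as the relative acetylation of Cdc11-associated Shs1.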